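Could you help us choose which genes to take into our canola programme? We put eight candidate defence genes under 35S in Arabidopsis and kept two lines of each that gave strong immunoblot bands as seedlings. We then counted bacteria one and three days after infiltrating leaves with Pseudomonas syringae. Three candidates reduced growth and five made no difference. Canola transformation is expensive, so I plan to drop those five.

Before discarding them, establish that they were overexpressed during the test. Seedling blots can mislead either way: infection may lower, raise or spare 35S output, and native induction can close the transcript gap. Findings vary between laboratories without explanation, so test each construct.

1. Harvest infected and mock leaves from transgenics and wild type at 14 to 20 hours and both counting times.
2. Quantify combined native and transgenic RNA and protein against infection-stable references.
3. Divide infected transgenic levels by infected wild-type levels.

Demote ineffective candidates with a verified protein excess. Mark those without one as unresolved.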